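Overnight culture of mouse intestine is meant to reveal which genes respond to a stimulus. During incubation, however, the finger-like villi detach, and they may carry all of the detectable response. Harvesting only the tissue piece then gives a false negative, with normal RNA yield and reference genes.

Automated outlining of leaf cells is meant to reveal differences in shape. Yet an unusually lobed mutant can appear normal, probably because its most intricate cells are missed or fragmented. A mutant with simpler cells still stands out, lending the method credibility.

In the intestine, and probably in the leaf, groups look alike because the part in which they differ is poorly represented.

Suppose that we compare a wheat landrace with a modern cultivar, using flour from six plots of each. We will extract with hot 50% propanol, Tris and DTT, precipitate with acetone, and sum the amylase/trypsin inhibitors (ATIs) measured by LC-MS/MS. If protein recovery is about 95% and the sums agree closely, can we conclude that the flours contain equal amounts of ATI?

This would be another finding of no difference after selective collection. Bulk protein, like RNA from the intestinal wall, comes mainly from material other than the target. Well-recovered inhibitors, like simple leaf cells, weigh disproportionately in the result. An excess of poorly recovered inhibitors in either wheat would be muted, so equality would remain unproven.

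There is specific reason for doubt. The propanol workflow can return less total ATI than mild bicarbonate, recovering CM2, CM16 and CM17 similarly but less 0.19, 0.53 and WASI. Incomplete extraction is a plausible explanation, with precipitation and digestion not excluded, so simply saving the waste may not cure it.

Because the evidence across laboratories is mixed, test both wheats by both workflows in replicate. Extract 50 mg flour twice for 30 minutes at room temperature with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, then pool, dry and digest. Compare individual ATIs, and if bicarbonate recovers more, base the comparison of the wheats on those values.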